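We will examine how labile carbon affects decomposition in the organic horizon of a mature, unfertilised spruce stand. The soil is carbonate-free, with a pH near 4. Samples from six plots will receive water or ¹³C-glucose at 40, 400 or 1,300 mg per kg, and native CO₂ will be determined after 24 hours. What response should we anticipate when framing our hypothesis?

Reviewer's comment: Mineral CO₂ often troubles isotope partitioning, but this soil has no carbonate to release it. More important is that the assay relies on the treated organisms to convert the process into something detectable. If treatment diverts that conversion, the measurement falls short. Yeast researchers meet this when a reducing agent stimulates recycling of cell membranes but probably impairs the enzymes that release their reporter, so that strong recycling looks feeble.

Here, breakdown registers only when its products are respired, and glucose probably replaces them as fuel. The size of the effect has to come from experience with spruce soil, which is limited to one site. Be prepared for native CO₂ to fall by up to about 30%, inviting the conclusion that sugar inhibits decomposition.

Gross nitrogen mineralisation can meanwhile rise severalfold, especially at high doses, so the hypothesis should allow the two fluxes to move oppositely. Add three extraction jars per plot and treatment, each with 3 mg N per kg as 99 atom% ¹⁵NH₄Cl. Extract at 0, 4 and 24 hours for pool dilution, piloting the top dose to ensure that ammonium remains measurable. Describe opposing responses as decoupling. Extra ammonium would suggest faster decomposition without proving it, since microbial turnover could also supply it.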